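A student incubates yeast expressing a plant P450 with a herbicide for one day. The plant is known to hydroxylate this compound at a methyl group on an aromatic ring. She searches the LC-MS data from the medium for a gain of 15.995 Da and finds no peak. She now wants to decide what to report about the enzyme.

**What might she have overlooked?** Oxidation can continue to the carboxylic acid. That step is effectively irreversible, so the alcohol can vanish despite yeast's aldehyde reductases.

**How should she search again?** After allowing for ester hydrolysis, she should add searches at +29.974 Da (acid) and +13.979 Da (aldehyde), compare with empty vector, and confirm by fragmentation. For pinoxaden with CYP81s, limited evidence favors the acid.

**Would another blank establish inactivity?** No, she must also test microsomes. Either assay can miss activity, and cultures can fail on one herbicide while oxidizing an easier one.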